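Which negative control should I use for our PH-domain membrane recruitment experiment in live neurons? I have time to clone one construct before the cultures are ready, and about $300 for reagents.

Clone a lipid-binding-dead point mutant of your own PH domain, keeping the vector, promoter, linker and fluorophore identical. It matches the sensor's size and general behavior, so a difference points to lipid binding. The standard choices are R25C for Akt1, R40L for PLCδ1, R28C for Btk and R284A for GRP1. For another domain, align it with these and mutate the conserved arginine in the β2 strand, treating it as unvalidated until tested.

1. Check the residue numbering against your construct, then use site-directed mutagenesis. Primers, enzymes, whole-plasmid sequencing and an endotoxin-free prep should take about a week and fit your budget, especially with shared enzymes.
2. Test it in HEK cells while the neurons mature. It should express normally and stay cytosolic when wild type goes to the membrane.
3. In neurons, coexpress a soluble fluorophore of another color and measure the ratio, since volume changes in spines and thin neurites can mimic recruitment. Compare dim cells with matched expression.

If the cloning fails, use the fluorophore alone plus a drug control. For a PIP3 sensor, pretreat with 100 nM wortmannin for 20 to 30 minutes, which is worth adding anyway if you have money left.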